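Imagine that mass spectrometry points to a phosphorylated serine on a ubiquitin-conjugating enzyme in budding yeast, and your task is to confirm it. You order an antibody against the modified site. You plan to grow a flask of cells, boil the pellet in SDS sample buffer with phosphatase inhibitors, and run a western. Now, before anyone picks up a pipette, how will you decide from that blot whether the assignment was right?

A specific band would confirm it, but an empty lane cannot refute it. Phosphoserine 97 of yeast Cdc34 gives no band after hot SDS extraction, even with fluoride and EDTA, yet shows up after glass-bead lysis. Your serine might behave likewise. So if the lane is empty, halve a culture. Boil one half in SDS, and break the other with glass beads, keeping it unheated. Probe equal amounts for phosphorylated and total protein. If beads reveal a band that a mutant lacking the serine loses, accept the site and keep using beads.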